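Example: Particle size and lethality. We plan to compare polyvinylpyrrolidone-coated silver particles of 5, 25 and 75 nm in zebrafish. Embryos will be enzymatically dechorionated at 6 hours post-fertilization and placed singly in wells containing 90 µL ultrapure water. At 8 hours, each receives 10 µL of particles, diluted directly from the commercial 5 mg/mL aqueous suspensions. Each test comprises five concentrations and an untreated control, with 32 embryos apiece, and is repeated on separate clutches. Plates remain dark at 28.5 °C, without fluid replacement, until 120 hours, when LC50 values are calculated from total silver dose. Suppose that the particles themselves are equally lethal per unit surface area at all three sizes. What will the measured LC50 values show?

Surface area per unit mass varies inversely with diameter, so the particles alone would give mass-based LC50 values in the ratio of about 1:5:15 for 5, 25 and 75 nm. That prediction requires everything else in the wells to be harmless.

The liquid carrying the particles is my main concern. Silver oxidises during storage in aerated water, PVP does not seal the surface, and direct dilution delivers the accumulated ions with the dose. As rough estimates, ionic silver kills embryos at tens of µg/L or less, while particle tests commonly reach mg/L. If just 1% of a stock is dissolved, a 1 mg/L dose brings 10 µg/L of ions. Such a fraction is plausible, especially at 5 nm, and it depends on each bottle's age and air exposure as well as particle size.

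The water compounds this. It limits aggregation, but supplies no chloride to bind silver and no sodium to compete with its uptake or replace what the embryo loses. Dechorionation removes a silver-binding barrier, and nearly five warm days without renewal allow further dissolution, even in darkness. Untreated controls will reveal injury from the water or enzyme alone, but not this added sensitivity. Free PVP is unlikely to be toxic at these dilutions, and adsorption to the wells cannot be relied on to remove the ions.

I expect the 5 nm preparation to look most lethal and the 75 nm least, but the LC50 values will probably be lower than the particles alone would give, and need not follow 1:5:15. Extra ions in the smallest stock would widen the spread and falsely suggest greater potency per unit area. Even a matching ratio would be ambiguous, because dissolution also scales with area. Wash the particles just before dosing, measure dissolved silver initially and at 120 hours, and test each stock's ultrafiltrate alongside a silver nitrate series.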